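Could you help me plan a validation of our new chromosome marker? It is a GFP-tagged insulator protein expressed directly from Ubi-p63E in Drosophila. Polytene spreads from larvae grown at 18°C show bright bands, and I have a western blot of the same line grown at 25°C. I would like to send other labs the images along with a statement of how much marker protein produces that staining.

First, blot salivary glands from larvae raised at each temperature side by side, using a loading control and a twofold dilution series. Your existing western may understate the amount behind those images. Although GAL4/UAS output falls in the cold, Ubi-p63E transgenes can yield more protein at 18°C than at 25°C. This is known only for co-expressed MSL1 and MSL2 at 86Fb, so test your marker in several independent cultures. If the normalized signals match, your current estimate can stand. Otherwise, report the 18°C level with the images, or repeat the spreads at 25°C.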